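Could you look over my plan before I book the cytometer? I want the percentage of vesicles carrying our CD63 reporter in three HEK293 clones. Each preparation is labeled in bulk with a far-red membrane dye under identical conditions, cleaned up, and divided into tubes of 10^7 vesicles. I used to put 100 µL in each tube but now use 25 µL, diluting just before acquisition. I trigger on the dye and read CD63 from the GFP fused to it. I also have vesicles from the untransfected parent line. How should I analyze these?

Most people would set a gate on the parental vesicles and count the events above it, and that is right here.

A move from 100 to 25 µL matters when CD63 is detected by antibody staining. At fixed antibody concentration and vesicle number, it can reduce the positive percentage roughly fourfold without disturbing CD81 or CD9. Doubling the antibody may not fix it, so volume and vesicle input then need testing for each marker. Your signal comes from GFP already attached to the protein, so there is no antibody binding step for the tube volume to affect.

Go ahead with your 25 µL aliquots:

1. Trigger on the membrane dye, keeping aborted events below 5%.
2. Confirm that counts scale with dilution and that detergent removes the positive events.
3. Set the GFP gate using dye-labeled parental vesicles, and keep it fixed across clones.
4. Divide GFP-positive events by all dye-positive vesicle events and multiply by 100.

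Report the result as the percentage of vesicles with detectable reporter.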